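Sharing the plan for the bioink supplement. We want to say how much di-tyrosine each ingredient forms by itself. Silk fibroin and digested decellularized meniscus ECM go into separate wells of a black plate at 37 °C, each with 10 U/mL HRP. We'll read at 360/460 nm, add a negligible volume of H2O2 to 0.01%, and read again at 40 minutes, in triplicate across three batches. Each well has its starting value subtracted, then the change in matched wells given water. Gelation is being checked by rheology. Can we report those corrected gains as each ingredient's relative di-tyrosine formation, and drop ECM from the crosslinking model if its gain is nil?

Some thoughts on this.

Once peroxide goes in, HRP turns accessible tyrosines into radicals, some of which pair as di-tyrosine. Silk is rich in tyrosine, so I expect a clear gain there. Digested meniscus is mostly collagen, with far less, so its true signal will probably be small. Reading at 360/460 nm shrinks it further, since di-tyrosine is best excited near 320 nm and emits near 410 nm.

What else contributes at those wavelengths? Meniscus matrix carries fluorescent crosslinks and glycation products that can give a substantial blue background. Subtracting the starting value works only if that background stays constant. Peroxide and activated HRP could destroy some of those fluorophores, or create others, while the water wells undergo no such oxidation. A loss of native fluorescence could therefore cancel a real di-tyrosine gain, leaving zero or even a negative value, reproducibly across all three batches.

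Dilution is negligible, and the water wells should cover drift, lamp bleaching and much of the thermal collagen assembly. They will not correct for the two materials absorbing and scattering light differently, so equal gains need not mean equal amounts. Rheology shows whether a gel forms, but collagen can gel at 37 °C without di-tyrosine, and sparse crosslinks can form without a gel.

There is also a route that separate wells remove. In the blend, an ECM tyrosyl radical can couple to abundant silk tyrosines, even if it rarely finds a partner in ECM alone.

I would therefore report these values only as net fluorescence changes, and keep ECM in the model even if its gain is nil. I cannot say how much background will be lost, but masking is plausible enough that zero is uninterpretable. To state what each ingredient forms by itself, I would acid hydrolyse the peroxide and water samples and quantify di-tyrosine by LC-MS against a standard, normalised to protein mass.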